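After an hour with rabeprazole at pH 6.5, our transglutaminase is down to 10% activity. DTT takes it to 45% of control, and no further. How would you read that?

I'd read it as cysteine modification, at least partly through disulfides. Rabeprazole activates appreciably at pH 6.5 to a thiol-reactive sulfenamide, and transglutaminase's catalytic cysteine is the obvious target. You recover 35 of the 90 points lost, or about 40%, but the remainder isn't necessarily an irreversible adduct.

I'd consider these explanations, in order:

1. Some modified enzyme has unfolded or aggregated, so removing the drug no longer restores activity. Spin the sample and compare soluble protein with the control. Less drug and a shorter exposure should improve recovery.

2. Some enzyme carries a modification that DTT cannot reverse. Near neutral pH, omeprazole-type drugs can form such adducts, probably thioethers from cysteine attacking benzimidazole C2, often with loss of the pyridine portion. Rabeprazole at pH 6.5 may give both linkages. Try briefly acid-activating the drug, then using it at the same final pH, which should favour disulfides and improve rescue. A breakdown product or an overoxidised cysteine is also possible. Fresh drug stock and a shorter incubation should limit both.

3. Reduction is incomplete, because DTT is sluggish at pH 6.5 and some disulfides may be buried. Desalt away the drug, then give it fresh 10 to 20 mM DTT at pH 8 for 30 to 60 minutes at room temperature. Try 5 mM neutralised TCEP alongside.

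Start with the desalting and pH 8 rescue on samples taken at 5, 15, 30 and 60 minutes. Full recovery means the original reduction was inadequate, whereas a ceiling that falls with time indicates a second, slower process. Treat the vehicle control identically, since DTT can raise its activity too. Include a tube with DTT present before the drug, which should protect if thiol chemistry is responsible. If this is TG2, keep calcium out during rescue to limit self-crosslinking.

If the plateau persists, compare intact masses before and after reduction, denaturing to expose buried disulfides. Expect a gain of about 341 Da for the disulfide, or 116 Da for the benzimidazole alone. A retained adduct or gains of 32 or 48 Da support the second explanation, while inactive enzyme of normal mass supports the first. Until then, report it as inhibition partially reversed by DTT.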